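A hasty reader would call DAAM1 inactive when a drug meant to pull it to the cell membrane produces no actin assembly there. In fact, the protein has barely moved, probably because existing actin filaments hold it back.

Likewise, macrophages rich in the channel CALHM6 release no detectable ATP through it when calcium is removed. The channel probably remains inside the cell until activation brings it to the surface. In both cases, a test of function silently assumes arrival.

**Exercise**

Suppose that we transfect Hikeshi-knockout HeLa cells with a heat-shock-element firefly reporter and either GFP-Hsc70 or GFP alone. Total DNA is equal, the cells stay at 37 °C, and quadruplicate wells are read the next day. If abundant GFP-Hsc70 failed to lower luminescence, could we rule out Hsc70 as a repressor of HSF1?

**Solution**

No. Abundance is again standing in for location, and a protein detained elsewhere looks inactive. Here the destination is the nucleus, where most HSF1 resides, and the obstacle is the loss of Hsc70's importer, Hikeshi. We would be dismissing a real repressor.

Unlike a silent channel, the stranded chaperone actually pushes the reading up. One untested explanation is that it stabilizes firefly luciferase in the cytoplasm. The remedy differs too, since there is no tether to dissolve or stimulus to supply.

Excess Hsc70 cannot compensate for the lost importer, so it needs another route in. Attach a classical nuclear localization signal, which uses importin-α/β. Run a dose series against untargeted and export-tagged Hsc70, and verify each location by microscopy. Expect the nuclear version to dim the reporter, and accept this as repression if HSPA1A, DNAJB1 and HSPH1 transcripts also decline.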